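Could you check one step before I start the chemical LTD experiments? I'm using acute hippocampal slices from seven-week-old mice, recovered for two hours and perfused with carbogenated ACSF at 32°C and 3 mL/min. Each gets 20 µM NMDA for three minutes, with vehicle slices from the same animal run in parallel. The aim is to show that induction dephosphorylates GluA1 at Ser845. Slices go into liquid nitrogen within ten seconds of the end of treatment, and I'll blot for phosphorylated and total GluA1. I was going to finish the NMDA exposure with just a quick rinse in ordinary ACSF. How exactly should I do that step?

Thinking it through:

What does the rinse need to achieve? I would worry about a precise stop if the slices were going on to a timed recovery. Yours are frozen within ten seconds, so the nitrogen is what ends the reaction.

Will NMDA linger inside the tissue? Yes, a quick rinse will not clear the middle of a slice. But that adds only seconds to a 180 second exposure, and it pushes in the direction you are testing. Would an antagonist such as APV help? I cannot see how. It would barely penetrate in that time.

Could Ser845 be rephosphorylated during the rinse? I expect very little change in a few seconds, and dephosphorylation after this treatment is normally long lasting. Is three minutes too early to see it? Probably not. Calcium entry activates phosphatases quickly, and your claim concerns induction. The slices have also had two hours to settle after cutting.

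What about handling? Cooling, hypoxia and mechanical stress can all shift phosphorylation. A brief rinse in warm, gassed solution keeps these small. Your vehicle slices from the same animal share whatever remains.

Does the flow rate matter? At 3 mL/min, only half a millilitre passes in ten seconds. Switching reservoirs would scarcely exchange the bath, so a dip is the practical way to rinse.

I am confident that ordinary ACSF is enough, so go ahead as planned. Have a dish of carbogenated ACSF at 32°C beside the chamber. Time the three minutes from when NMDA reaches the slice. Then lift the slice out, dip it for two or three seconds, wick off the excess liquid and freeze it within your ten second limit. Handle the vehicle slices identically in their own dish, and later lyse everything with the usual phosphatase inhibitors.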